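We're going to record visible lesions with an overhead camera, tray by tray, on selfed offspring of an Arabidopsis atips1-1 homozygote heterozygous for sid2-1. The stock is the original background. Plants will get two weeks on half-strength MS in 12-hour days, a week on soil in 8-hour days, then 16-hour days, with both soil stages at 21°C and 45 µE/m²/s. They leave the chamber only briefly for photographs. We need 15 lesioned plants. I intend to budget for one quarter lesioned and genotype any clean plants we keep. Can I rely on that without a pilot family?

Yes. You are using the alleles, background and induction for which one copy of sid2-1 is known to prevent visible lesions. Photographing those lesions changes how you record them, but it does not change which plants form them. Only the quarter of offspring that inherit no sid2-1 allele should be lesioned. Treating the mutation as recessive, as it is for other purposes, would have overstated your yield threefold.

Leave a margin for chance by choosing N so that Np − 2√(Np(1−p)) reaches 15, with p = 0.25. A family of 96 gives an expected 24 lesioned plants and about 97.5% confidence of at least 15. Divide 96 by your germination rate to get the number of seeds.

Include atips1-1 single mutants of the same age under the same lights, and photograph daily, expecting lesions about four days after the switch. Keep the PCR step too, since two thirds of the rosettes that look clean in the pictures will be heterozygous. Go ahead and sow the full family.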